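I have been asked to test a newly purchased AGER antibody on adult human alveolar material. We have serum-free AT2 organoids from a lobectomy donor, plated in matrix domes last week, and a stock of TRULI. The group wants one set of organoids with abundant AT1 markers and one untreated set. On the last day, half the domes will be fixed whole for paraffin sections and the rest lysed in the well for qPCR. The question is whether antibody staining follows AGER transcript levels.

My first thought is the standard switch: take out the Wnt activator and growth factors, and activate YAP with the LATS inhibitor. Is there any reason to avoid it?

It causes trouble when adult organoids must afterwards become a living single-cell suspension. They can turn compact and vacuolated, and pulling them apart damages the cells. For sorting or metabolic work I would therefore put the inhibitor into complete expansion medium and accept a mixed culture.

But these domes go straight into fixative or lysis buffer. No cell has to survive digestion. What I need is a clear positive sample, and withdrawal gives strong AT1 markers with loss of SFTPC staining. The standard recipe suits the job.

1. I will let the organoids reach about ten days of expansion, then assign matched wells to treatment and control.
2. I will rinse the treatment wells and switch them to medium without CHIR99021 or growth factors, adding TRULI at a starting concentration of 10 µM. Controls will get expansion medium with the same amount of DMSO.
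3. I will feed both sets every two to three days for about a week and photograph them before harvest.
4. For histology, I will fix the organoids intact in 4% paraformaldehyde, embed them and cut sections. I will stain for AGER and SFTPC, including a slide without primary antibody and a section of normal lung.
5. For RNA, I will remove the medium, lyse the remaining domes directly, and measure AGER and SFTPC against stable reference genes.
6. I will compare staining and transcript levels between the two conditions, using identical imaging settings.

If the antibody works, the treated sections should show strong membrane staining alongside higher AGER RNA. Small, dense organoids would not prevent that comparison, so I will make up the withdrawal medium as usual.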